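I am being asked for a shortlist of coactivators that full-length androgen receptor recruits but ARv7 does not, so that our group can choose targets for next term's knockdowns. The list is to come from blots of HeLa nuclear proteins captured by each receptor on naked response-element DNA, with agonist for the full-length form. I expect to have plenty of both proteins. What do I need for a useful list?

First I must titrate each receptor through the entire pulldown against CARM1, a known partner. ARv7 recovers less of it at around fourfold above its best input, even with free receptor removed, so heavy loading could put shared partners on my list and misdirect the knockdowns.

I will try zero, a quarter, one and four times 0.25 µg for ARv7 and 2 µg for full-length receptor, extending wherever recovery keeps improving. Unequal inputs are workable, though not shown to beat matched ones. I will build the shortlist at each receptor's peak or lowest plateau input.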